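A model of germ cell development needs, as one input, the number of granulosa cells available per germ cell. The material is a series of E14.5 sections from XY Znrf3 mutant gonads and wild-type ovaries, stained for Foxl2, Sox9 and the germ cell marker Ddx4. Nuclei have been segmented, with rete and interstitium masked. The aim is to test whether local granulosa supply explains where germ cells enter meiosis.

A ratio taken straight from these images would overstate granulosa supply in the mutant and could hide a real shortage.

Foxl2 without Sox9 can come from granulosa cells (G), feminised supporting-like cells (S) or uncommitted precursors (P). With N germ cells, the measured ratio is (G + S + P)/N, which exceeds the target by (S + P)/N. The mutation expands S and prolongs P, so the error does not cancel between genotypes. Masking cannot be trusted to remove it, because S appears to extend into the poles.

Subtracting S requires a Pax8 co-stain. Since its Foxl2-richest members express the least Pax8, the threshold must sit at negative-control background. If D of the counted cells show Pax8, the candidate ratio is (G + S + P − D)/N. Fit the model with both ratios, region by region.

However, D misses faint supporting-like cells and can include other types, so this unvalidated correction gives no strict bound. Because no known marker isolates G, conclusions stay provisional until single-cell transcriptomes from individual gonads, clustered with matched XX and XY controls, resolve all three populations.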